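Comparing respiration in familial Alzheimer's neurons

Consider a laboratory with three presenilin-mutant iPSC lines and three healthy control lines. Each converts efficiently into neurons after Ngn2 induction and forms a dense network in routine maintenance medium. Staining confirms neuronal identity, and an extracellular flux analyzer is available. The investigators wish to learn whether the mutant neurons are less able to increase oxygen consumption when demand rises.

The outcome can depend heavily on how the neurons are fed beforehand. Ordinary B-27 provides catalase, superoxide dismutase, glutathione and vitamin E, and mutants grown with this protection may show normal spare capacity. The primary comparison should therefore use B-27 minus antioxidants from day 5.

Age is the other major consideration. A deficit may take until day 20 to develop with Ngn2 alone, compared with day 12 when miR-9/9* and miR-124 accelerate maturation. Both days should be assayed, since early similarity settles little.

Begin with five days of doxycycline, avoiding constructs that carry the protective protein Bcl-xL. Then withdraw the inducer and transfer every line to Neurobasal Plus with 2% B-27 minus antioxidants. Supplement this with 1% each of CultureOne and GlutaMAX, 20 ng/mL each of BDNF and GDNF, 300 µM dibutyryl-cAMP, 0.5 µg/mL laminin-511 E8 and 200 µM ascorbic acid, an antioxidant that the recipe retains. Feed at three-day intervals, keeping matched wells on complete B-27. If control health suffers, reduce the withdrawal period uniformly.

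Record oxygen consumption in 10 mM glucose, 1 mM pyruvate and 2 mM glutamine. Add, in order, 1 µM oligomycin, FCCP titrated around 0.5 µM, and 0.5 µM rotenone and antimycin A. Calculate the endpoint as follows:

Spare capacity = (FCCP rate − final rate) / (last baseline rate − final rate).

Nuclear counts and maturation markers help exclude cell loss and developmental delay, while the proportion of CellROX-positive neurons provides an independent measure of oxidation. A confirmed deficit is described as vulnerability under reduced antioxidant support.

This approach rests on few cell lines, the role of antioxidants is unproven, and laboratories have had mixed results. Confirm the effect and its size in a local pilot with both supplements.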